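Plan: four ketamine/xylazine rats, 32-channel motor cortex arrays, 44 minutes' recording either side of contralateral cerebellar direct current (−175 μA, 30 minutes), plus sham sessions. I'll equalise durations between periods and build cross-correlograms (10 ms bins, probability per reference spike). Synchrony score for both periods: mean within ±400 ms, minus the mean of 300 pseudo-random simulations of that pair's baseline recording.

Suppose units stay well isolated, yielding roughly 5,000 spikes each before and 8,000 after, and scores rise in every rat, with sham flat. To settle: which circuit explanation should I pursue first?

Consider what one of your neurons goes through. For 44 minutes it fires at about 1.9 Hz, driven partly by the anaesthetic's slow oscillation. It then receives half an hour of altered input, and afterwards fires at about 3.0 Hz. Its anaesthesia may also be lightening throughout, but if the shams match in timing and dosing, their flat scores argue against that explaining the rise.

Now suppose this neuron ignores its neighbour entirely. Whenever the neighbour spikes, its own chance of firing in any nearby 10 ms bin is roughly 0.019 before stimulation and 0.030 afterwards. Dividing by reference spikes removes the neighbour's rate, but leaves its own. Your simulations represent the neuron as it was at baseline, so they subtract about 0.019 from both periods. The score therefore rises by roughly 0.011 with no change in coordination. That is 60% of the baseline chance level, and averaging over ±400 ms preserves this offset while diluting any narrow synchrony peak. Equal durations cannot remove it, and the sham would stay flat simply because its rates did not change.

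I wouldn't pursue a circuit explanation for synchrony yet, because the firing increase alone predicts higher scores in every rat. Recompute each period against surrogates built from that period's own spikes, and express the correlogram as a ratio to that expectation, since excess counts can also scale with rate. Thinning the later trains to baseline counts is a useful cross-check, and jittered surrogates will separate fine timing from shared slow oscillations. If the rise is near 0.011, I expect most of it to disappear. What you have so far is a stimulation-associated rate increase of about 60%, and only a peak that still grows after correction would need a synchrony mechanism.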